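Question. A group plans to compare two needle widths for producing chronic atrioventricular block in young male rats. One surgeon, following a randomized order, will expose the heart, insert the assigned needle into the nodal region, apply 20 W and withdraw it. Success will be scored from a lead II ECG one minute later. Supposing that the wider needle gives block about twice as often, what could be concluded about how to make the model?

Model answer. Improvement with practice is an unlikely explanation, since the order is randomized.

However, both arms require an instrument to be extracted from its own burn, and success is scored before the cost of that can appear. Heated tissue clings to the metal within it and may split when the two are separated. A comparison cannot expose a hazard that its arms share if it measures only the intended effect.

Either needle can tear the myocardium, and a rat scored as a success at one minute may bleed to death within an hour. Others may recover conduction. The group could conclude that the wider needle gives more immediate block, but calling it a good chronic method might commit them to a procedure that leaves almost no usable animals.

They should test an electrode that never enters the heart, because durable block can be produced from the surface. A polished, blunt tip of about 0.8 mm is placed gently between the aorta and the fat pad at its root, and energized at 20 W for 5 seconds in coagulation mode. It must clear the aorta, which a 2 mm tip usually fails to do, with fatal results. Reports on needles are mixed, so the advantage needs confirming locally. They should record early bleeding, take five-minute ECGs at one, two and four weeks, and report lasting block as a fraction of every rat that underwent surgery.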